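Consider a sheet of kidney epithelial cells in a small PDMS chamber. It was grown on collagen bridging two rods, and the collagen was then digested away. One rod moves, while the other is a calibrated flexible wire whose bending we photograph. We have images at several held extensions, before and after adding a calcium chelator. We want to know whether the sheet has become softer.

Most of you would plot steady force against strain, and you would be right. Had these cells been attached to a much stiffer PDMS membrane, it could have hidden them. We would then try timing recoil against a cell-free baseline, validating it ourselves because laboratories disagree. But the collagen is gone, and only cells span the gap. All the tension is theirs. So multiply wire deflection by its spring constant, plot that force against strain and compare slopes. A drop beyond that in untreated sheets means softening.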